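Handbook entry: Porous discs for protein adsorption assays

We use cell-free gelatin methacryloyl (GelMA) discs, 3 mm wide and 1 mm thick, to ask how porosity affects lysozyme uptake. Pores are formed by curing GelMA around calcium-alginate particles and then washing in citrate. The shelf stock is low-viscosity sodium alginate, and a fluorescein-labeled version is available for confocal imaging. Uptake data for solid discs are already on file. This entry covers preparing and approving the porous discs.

Fluorescence from labeled alginate shows where the chains are, whether or not they still form a gel. Citrate removes only their calcium crosslinks. Even low-viscosity alginate can be around 170 kDa and linger for days, probably because the GelMA network holds long chains back. Step 1 therefore matters most.

1. Stir 20 mg/mL aqueous alginate at 80 °C for three days, covered against evaporation. This shortens it to roughly 16 kDa, which can escape thin discs.
2. Dialyze against water at a 3.5 kDa cutoff, because 12–14 kDa tubing may lose the product. Freeze-dry.
3. Redissolve at 20 mg/mL and gel in 13 mg/mL calcium chloride. Blend for 30 seconds to make particles, centrifuge gently for five minutes and discard the supernatant.
4. Mix 16 g of wet particles per gram of dry GelMA into 10% w/v GelMA containing LAP photoinitiator. The particles reserve the pore space.
5. Cast 1 mm thick to keep the exit path short. Chill at 5 °C for 15 minutes, then cure for ten minutes at 365 nm and 10 mW/cm².
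6. Leach for 48 hours at 37 °C in 55 mM sodium citrate in phosphate-buffered saline, whose phosphate also captures calcium. Rinse out the citrate. Only cell-free gels tolerate this soak.
7. Image labeled pilot discs before and after leaching, with unheated alginate as a control. Examine the center, where residue collects. Do not approve discs by softness, since partly leached gels are also soft.
8. If signal remains, extend the leach and check chain length by gel permeation chromatography.

Results differ between laboratories, and the evidence is qualitative, so it neither sets a size threshold nor excludes traces. Repeat step 7 whenever the alginate, GelMA concentration or disc size changes.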